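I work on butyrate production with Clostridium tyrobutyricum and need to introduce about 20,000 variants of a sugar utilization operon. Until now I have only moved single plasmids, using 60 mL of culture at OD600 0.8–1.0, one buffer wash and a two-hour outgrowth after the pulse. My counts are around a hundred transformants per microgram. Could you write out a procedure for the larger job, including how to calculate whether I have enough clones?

Repeating your present routine would consume about 2 mg of DNA for just tenfold coverage. The most promising change is to catch the culture in early exponential growth. The procedure below comes from C. acetobutylicum, where it can turn thousands of transformants per microgram into millions. It has little independent support and has worked unevenly in other hands, so treat it as a starting point.

1. Set up a dilution series overnight in anaerobic 2×YTG at 37°C. Next morning, transfer 10 mL from an actively growing tube into 310 mL.
2. Harvest at OD600 0.2–0.25. This is the crucial step. Get additional cells from additional volume, never from extra growing time.
3. Split six ways and centrifuge for 10 minutes at 5,000 × g and 4°C.
4. Wash twice, with 40 mL and then 15 mL per pellet, in ice-cold anaerobic 270 mM sucrose, 5 mM Na₂HPO₄ and 5 mM NaH₂PO₄ at pH 7.4. Combine into two tubes for the last spin.
5. Suspend everything in 1.6 mL and bring DMSO to 10%. Use fresh, or freeze at −80°C and thaw for 20 minutes on ice. Verify the reported eight-week shelf life before depending on it.
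6. Mix 590 µL with 10 µg or more of plasmid protected against your strain's restriction systems. The Φ3T I methylation used for C. acetobutylicum may not suit it.
7. After two minutes on ice in a chilled 4 mm cuvette, deliver 2.0 kV at 25 µF and infinite resistance.
8. Add 1 mL of warm 2×YTG, move into a further 9 mL and incubate at 37°C for at least four hours.
9. Spin at room temperature, take up in 0.5 mL and plate tenfold dilutions under selection.

Total transformants equal colonies divided by the fraction of the transformation plated. Divide again by micrograms for efficiency. Aim well above 200,000, since outgrowth produces siblings. Before using the library, try several harvest densities with a replicating vector, holding final cell concentration and outgrowth time constant.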